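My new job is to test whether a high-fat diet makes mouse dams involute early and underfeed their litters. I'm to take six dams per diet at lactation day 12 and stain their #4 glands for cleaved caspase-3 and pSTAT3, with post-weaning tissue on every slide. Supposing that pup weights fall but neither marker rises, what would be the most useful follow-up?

Failed staining would be everyone's first guess, but the post-weaning tissue will tell me whether the antibodies worked.

I'm more bothered that every observation comes from the same address. If a process can be confined to one region, extra replicates and more sensitive assays in another won't uncover it. Doubling my dams might just make me surer about #4, and more confidently wrong about why the pups are thin.

The pairs can go separate ways: thoracic #3 may be well into involution while #4 markers remain normal. That's known from one mutant line, without an explanation, so for diet it's only a possibility.

The useful follow-up is therefore a second position, and I'll build it into the first harvest. I'll photograph all five pairs, note teat use, and weigh and fix #3 and #4 separately, however small they look. I'll score alveoli, pSTAT5 and my two markers in each, comparing diets within position. Until I've read #3, my report can say only that involution wasn't detected in #4.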